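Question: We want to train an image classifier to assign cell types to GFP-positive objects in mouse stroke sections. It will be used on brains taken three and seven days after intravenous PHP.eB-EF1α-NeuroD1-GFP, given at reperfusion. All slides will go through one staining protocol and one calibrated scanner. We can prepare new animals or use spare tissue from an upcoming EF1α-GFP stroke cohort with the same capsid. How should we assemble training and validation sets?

Best answer: Variation between instruments is the classic trouble with classifiers, but your single scanner and protocol take care of that. Think instead about whether the convenient material contains the population you will eventually measure. Tissue labeled without the functional gene is representative only if that gene makes no difference to which cells light up. You can't assume so when it can influence the cells that let the vector in.

PHP.eB comes in by way of the vessel lining, and in the spare tissue about every second green cell will be endothelial. In your day-7 NeuroD1 brains, expect something like one in a hundred, with neurons dominating. Treat these as ballpark values for an effect that still lacks an explanation. A classifier taught that vessels are common could assign ambiguous neuronal processes to endothelium. Even a low error rate would swamp the true vascular count, while validation on more spare tissue could look excellent.

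Build your ground truth from stroke mice given the actual NeuroD1 construct at the planned dose and time, because a reporter with the same capsid and promoter labels a very different mixture. Include both days, as day 3 has endothelial and astrocytic expression that later fades. Annotate using NeuroD1, CD31, NeuN, GFAP, Iba1 and Olig2 co-stains across core, peri-infarct and contralateral fields. The spare tissue can contribute extra examples of vessels, but estimate class frequencies from NeuroD1 animals and validate on other NeuroD1 animals held out from training.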